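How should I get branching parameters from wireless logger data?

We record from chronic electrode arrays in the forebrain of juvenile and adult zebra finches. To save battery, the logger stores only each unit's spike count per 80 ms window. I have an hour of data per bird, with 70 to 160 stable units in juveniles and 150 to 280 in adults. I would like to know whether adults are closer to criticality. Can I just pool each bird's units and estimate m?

Best answer: Match unit counts first. Your logger sums a fixed subset of neurons into slow bins, just as calcium imaging does. Even multistep regression can then underestimate m, severely below around 100 units, which would penalise your juveniles. For each bird, fit many random subsets and plot m against subset size. Without looking at age, select one size where the curves flatten, tentatively 125 or above. That number comes from one model, so let your plots decide. Average repeated draws at that size, and report birds with too few units as exclusions.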